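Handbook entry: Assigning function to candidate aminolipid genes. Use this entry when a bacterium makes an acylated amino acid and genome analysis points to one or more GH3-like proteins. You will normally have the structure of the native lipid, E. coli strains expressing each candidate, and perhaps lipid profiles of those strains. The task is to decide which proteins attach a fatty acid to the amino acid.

Cellular lipid profiles record what an enzyme made from the host's available substrates, so active GH3-like proteins can leave them unchanged.

1. Screen crude lysates first, because this lets you supply the substrates.
2. Add ATP and Mg²⁺ to support adenylation, plus the amino acid as acceptor.
3. Add free fatty acid sonicated with Triton X-100, because it dissolves poorly alone.
4. Run palmitate and the expected 3-hydroxy acid separately, because the latter may barely register.
5. Compare extracted products with empty-vector reactions and reactions lacking ATP, magnesium or fatty acid, to exclude background.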